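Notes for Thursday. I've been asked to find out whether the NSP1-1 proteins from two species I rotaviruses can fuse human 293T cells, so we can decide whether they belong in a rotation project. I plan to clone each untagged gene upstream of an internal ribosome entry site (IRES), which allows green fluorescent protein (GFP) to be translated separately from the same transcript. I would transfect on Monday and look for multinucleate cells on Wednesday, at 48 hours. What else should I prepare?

Species I genes ahead of IRES-GFP are what catch my eye. In 293T cells, two NSP1-1 proteins of that species fuse weakly at 18 hours when expressed alone, yet their IRES constructs give green cells and no detectable fusion at about 48 hours. Whether the cassette or the later reading is responsible is unsettled. My plan could discard working proteins.

So I need each untagged gene alone in the same backbone too. I'll transfect both formats at 0.1 µg DNA with LyoVec, using about 2 × 10^5 cells per well in 24-well plates. Separate wells get stained for nuclei and F-actin at 18 and 48 hours, alongside empty vector, a GFP plasmid and a known fusion protein.

If that known protein fails, I'll fix the assay before calling anything negative. If only one format or time shows fusion, I'll use it, and if all do, I'll keep the reporter. If neither format fuses despite good controls, I'll try monkey Cos7 cells and check expression. Today I'll order primers for both formats.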